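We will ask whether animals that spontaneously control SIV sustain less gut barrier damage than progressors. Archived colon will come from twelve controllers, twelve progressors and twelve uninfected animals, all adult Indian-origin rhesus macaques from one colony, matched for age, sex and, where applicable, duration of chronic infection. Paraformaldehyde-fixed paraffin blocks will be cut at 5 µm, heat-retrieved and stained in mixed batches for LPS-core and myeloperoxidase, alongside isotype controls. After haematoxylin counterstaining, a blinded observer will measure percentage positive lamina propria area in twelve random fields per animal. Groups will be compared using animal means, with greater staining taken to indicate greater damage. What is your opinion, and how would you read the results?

Consider a bacterial fragment crossing a damaged colonic lining. It enters the lamina propria, where it lies free or is taken up by macrophages, while neutrophils arrive carrying myeloperoxidase. Fixation then holds both markers roughly where they were. We therefore have two complementary signs of barrier failure, one of entry and one of the response.

Could that picture change between collection and staining? Tissue awaiting fixation can shed epithelium, and sectioning can drag luminal material across a slide. However, we are scoring lamina propria, smeared material usually looks different from staining within cells, and neutrophils cannot be recruited once circulation stops. Nothing stated suggests that handling differed between groups. Paraffin processing extracts lipids, but the LPS core is a carbohydrate target that can remain within fixed bacteria and phagocytes.

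Background staining is another possibility, since colon contains pigment, endogenous peroxidase and cells that bind antibodies nonspecifically. The isotype controls should reveal those, uninfected animals give us the normal baseline, and mixed batches keep staining drift from tracking group. Damage is patchy, but twelve random fields averaged per animal should sample it reasonably. Matching infection duration also prevents us from simply comparing early with late infection.

What remains concerns interpretation. LPS accumulation reflects clearance as well as entry, and myeloperoxidase reflects inflammation, so agreement between them is more persuasive than either alone. Nor can archived tissue tell us whether a preserved barrier helps control the virus or results from that control.

I would go ahead as planned, and am fairly confident that none of these risks undermines the comparison. If both markers are lower in controllers than progressors, we should read that as less barrier damage associated with control, with any excess over uninfected animals suggesting residual injury. A difference in only one marker would support a narrower conclusion about microbial products or inflammation.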